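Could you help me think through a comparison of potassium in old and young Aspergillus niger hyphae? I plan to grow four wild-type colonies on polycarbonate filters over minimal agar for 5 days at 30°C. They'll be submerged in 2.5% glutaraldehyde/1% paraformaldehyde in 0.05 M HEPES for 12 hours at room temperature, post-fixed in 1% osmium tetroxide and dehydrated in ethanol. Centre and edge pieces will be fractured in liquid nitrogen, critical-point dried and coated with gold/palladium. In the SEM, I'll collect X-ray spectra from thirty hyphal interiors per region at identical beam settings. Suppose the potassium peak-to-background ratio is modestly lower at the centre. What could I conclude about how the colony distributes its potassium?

The step to examine is what happens to potassium before the beam reaches it. Aldehyde and osmium fixation was developed to preserve structure, and it works on things that can be cross-linked, such as proteins and membrane lipids. Hyphal potassium is mostly a free ion, held inside by intact membranes and active transport. Fixation destroys both, and ions can cross a few micrometres in seconds once the barrier fails. Twelve hours in fixative, followed by osmium and ethanol, should remove the great majority. To mislead you, the loss would only need to differ modestly between regions, and here it will probably dwarf the difference you are measuring.

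What remains will reflect binding to walls, polyphosphate and other fixed material, plus any potassium from the buffer if it was adjusted with KOH. Old, vacuolated hyphae and young, cytoplasm-rich ones could easily retain different amounts from identical starting concentrations. The coating adds a smaller problem, because a minor palladium L line near 3.33 keV overlaps potassium at 3.31 keV. That could matter once so little potassium is left.

You could therefore conclude only that the processed centre gives a lower residual signal, which says nothing reliable about distribution in the living colony. Instead, plunge-freeze unfixed, unrinsed pieces, fracture them cold and analyse them frozen-hydrated or carefully freeze-dried, with a carbon coat. As a cross-check, lift centre and edge material straight from the filter and measure potassium by flame photometry or ICP, remembering that older hyphae have more wall per unit dry mass.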